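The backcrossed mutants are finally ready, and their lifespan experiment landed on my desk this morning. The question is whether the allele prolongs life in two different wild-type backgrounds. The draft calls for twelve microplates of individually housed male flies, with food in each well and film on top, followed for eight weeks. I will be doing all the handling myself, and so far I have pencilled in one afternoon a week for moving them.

Change every plate at 2–3 day intervals, even if that means running only six. My weekly slot would leave flies among accumulating water droplets, which probably cause accidental deaths. Some genetic backgrounds tolerate weekly changes and others die early, so I could mistake hardiness in damp wells for longevity. I can't buy time with larger wells, which bring no benefit and possibly hurt aged flies. All genotypes therefore get 96-well plates and the same timetable. Since full lifespan isn't guaranteed even then, I'll keep ordinary vials alongside as a check.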